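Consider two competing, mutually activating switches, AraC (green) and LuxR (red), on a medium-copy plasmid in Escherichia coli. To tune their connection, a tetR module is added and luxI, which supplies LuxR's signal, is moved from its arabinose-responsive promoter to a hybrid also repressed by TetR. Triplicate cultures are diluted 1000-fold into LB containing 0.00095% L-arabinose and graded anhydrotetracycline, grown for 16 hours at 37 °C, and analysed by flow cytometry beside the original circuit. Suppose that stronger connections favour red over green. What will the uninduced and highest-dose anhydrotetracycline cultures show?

Your added control acts on the link from green to red. Arabinose activates the AraC switch in every culture, but TetR limits luxI expression, and hence LuxR's signal, until anhydrotetracycline relieves repression. Increasing the dose should therefore strengthen that link.

One concern is leakage, because the signal accumulates, spreads between cells and activates LuxR at nanomolar concentrations. To erase the contrast, though, repressed luxI would have to supply enough signal for red to overcome an already active green switch. TetR usually represses strongly, and the 1000-fold dilution keeps early signal low, giving green a head start. Some red cells are plausible, but a red takeover is unlikely.

The other concern is that the hybrid promoter may have a different maximum from the original, while TetR production adds some burden. This could shift the final proportions, so full induction need not reproduce the original circuit exactly. Abolishing the response would require the derepressed hybrid to stay below LuxR's activation threshold, and nothing you describe suggests that it is so weak.

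I would expect the cultures without anhydrotetracycline to be predominantly green-high and red-low, with fewer red cells than the original circuit wherever that circuit turns red. At the highest dose, assuming it permits normal growth, you should see a clear shift to red-high, green-low cells, probably with a residual green population. Because the switches compete, intermediate doses should mainly change the proportions of those two populations, with relatively few cells bright in both colours.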